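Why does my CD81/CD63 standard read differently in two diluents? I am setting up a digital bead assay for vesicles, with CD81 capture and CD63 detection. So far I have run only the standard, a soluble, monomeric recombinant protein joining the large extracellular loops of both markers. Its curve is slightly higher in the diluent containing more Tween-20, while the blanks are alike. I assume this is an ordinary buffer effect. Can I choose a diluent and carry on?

Shifts like this commonly arise because surfactant reduces protein loss to plastic or slightly changes antibody binding. The same nominal concentration then produces a different number of labeled beads. Your interpretation is reasonable, and you can carry on.

There is another way for Tween-20 to raise a CD81/CD63 reading when actual vesicles are present. At high concentrations it probably divides them into multiple fragments that still bear both markers, which is why about 20 minutes of sonication makes a better negative control for them. Your standard has both binding sites on one soluble molecule, with no membrane to divide. That explanation cannot apply, and sonicating it would tell you nothing useful.

Repeat the two curves side by side, each with its own blank. Choose the diluent with better precision and better separation of the lowest standard from background. Check that the standards back-calculate close to their nominal values, then fix that recipe for all wells. When you move on to vesicles, validate their behavior in that diluent separately.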